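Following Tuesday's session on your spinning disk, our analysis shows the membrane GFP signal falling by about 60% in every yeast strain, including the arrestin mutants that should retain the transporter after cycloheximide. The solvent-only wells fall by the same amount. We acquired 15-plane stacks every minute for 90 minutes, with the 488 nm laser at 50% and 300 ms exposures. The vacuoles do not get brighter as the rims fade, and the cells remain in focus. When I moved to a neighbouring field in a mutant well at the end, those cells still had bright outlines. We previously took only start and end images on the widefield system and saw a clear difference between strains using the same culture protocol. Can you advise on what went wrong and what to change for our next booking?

This is almost certainly photobleaching. Each field received about 1,350 exposures, or nearly seven minutes of laser light. The bright neighbouring cells are the strongest evidence, and equal fading in the solvent controls without vacuolar brightening agrees.

For your next booking, keep the culture protocol and change the acquisition:

1. Image every 10 minutes, taking three planes about 0.5 µm apart around the cell middle. This cuts the exposures to 30.
2. Start at 10 to 20% laser power and 100 to 200 ms. Try 2 × 2 binning before raising the power, since rims only need to be measurable.
3. Test first by running all 30 exposures rapidly on a spare untreated field, aiming for under 5 to 10% signal loss.
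4. Include solvent controls, and image fresh fields in each well at the end to check for bleaching or light-induced changes in trafficking.
5. Find cells in brightfield and use hardware autofocus if available.

If the signal is too weak at these settings, use a longer exposure on a fresh field at each time point. You lose single-cell tracking but keep the population kinetics.

I would not use bleach correction to rescue Tuesday's data, because that much light may also have stressed the cells. With the lower dose, you should see wild-type rims fade as vacuoles brighten, while the mutants keep their outlines.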